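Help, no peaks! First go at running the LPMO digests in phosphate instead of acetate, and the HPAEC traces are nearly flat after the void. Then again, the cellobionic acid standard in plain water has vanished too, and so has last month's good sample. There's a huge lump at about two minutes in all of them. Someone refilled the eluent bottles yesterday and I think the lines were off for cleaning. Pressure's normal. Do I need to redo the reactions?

No, keep the reactions. The standard and old sample failed too, so the problem is in the HPAEC system. Most likely the lines or bottles were swapped, putting strong acetate on the column from the start and washing everything out in that two-minute lump.

1. Freeze the digests and trace each line from bottle to pump channel. Typically, A is 0.1 M NaOH and B is 1 M sodium acetate in 0.1 M NaOH, but check your method.
2. If the routing is right, suspect the contents. Acetate in A or overly strong NaOH would also reduce retention. Remake both with degassed ultrapure water and 50% NaOH solution, since pH paper won't distinguish these mistakes.
3. Prime each line, wash with B for 15 minutes, and equilibrate at starting conditions for at least 30 minutes.
4. Inject only the cellobionic acid standard. Once its retention time and area are back, run last month's sample, then the digests.

If it still elutes at the void, check that the column is correctly plumbed in and the right gradient is loaded, then follow the manufacturer's cleanup procedure to remove carbonate and other contaminants. If that fails, try a spare column to separate a column fault from a leaking proportioning valve.

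When you rerun, include the standard in your phosphate buffer, since phosphate can shift retention somewhat.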